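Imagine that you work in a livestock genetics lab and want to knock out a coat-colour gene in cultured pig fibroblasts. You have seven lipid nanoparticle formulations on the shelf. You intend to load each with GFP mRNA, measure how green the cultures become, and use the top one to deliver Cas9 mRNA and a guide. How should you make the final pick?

Notice that the cargo changes between the audition and the job. In cultured human neurons made from stem cells, one particle can outshine another severalfold with GFP and still give under half the editing. Whether pig fibroblasts behave that way is an open question, so you check before throwing anything out.

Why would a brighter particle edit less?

That hasn't been settled. Particles might handle the two cargoes differently. Or the measurements might diverge, since brightness reports expression per cell, while editing reports the share of survivors that got enough editor. Patchy uptake, or the death of heavily loaded cells, could separate the two.

You can choose well without knowing. Let GFP confirm delivery and reveal obvious toxicity. Then load dim and bright candidates alike with Cas9 mRNA and the same chemically modified guide, at equal total RNA. Sequence the target at one shared time point, and record survival. Take the best editor whose survival you can accept, and confirm it with fresh particles and new fibroblasts before ordering in quantity.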